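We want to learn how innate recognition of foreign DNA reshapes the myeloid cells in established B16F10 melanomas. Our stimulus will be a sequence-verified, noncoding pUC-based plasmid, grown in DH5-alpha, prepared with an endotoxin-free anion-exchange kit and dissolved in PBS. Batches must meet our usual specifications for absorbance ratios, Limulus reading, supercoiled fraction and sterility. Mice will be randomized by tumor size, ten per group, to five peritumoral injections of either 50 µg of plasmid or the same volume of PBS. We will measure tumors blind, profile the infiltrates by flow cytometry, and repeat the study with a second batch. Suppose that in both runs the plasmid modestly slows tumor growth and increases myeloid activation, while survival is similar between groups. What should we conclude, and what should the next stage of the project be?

Two randomized, blinded runs would make us fairly confident that the preparation does something. PBS accounts for needle injury and volume, and the second batch argues against a one-off accident. Similar survival is no contradiction, because B16F10 grows so quickly that a modest delay may buy only a few days, which ten mice per group could easily miss.

But is DNA the active ingredient? We inject 250 µg in total, yet naked plasmid is rapidly degraded, and little reaches endosomes, still less the cytosol. The effective DNA dose may be tiny, while any accompanying bacterial material has direct access to surface receptors. The kit and Limulus specification make endotoxin an unlikely sole explanation. However, that assay misses lipoproteins and does not reliably report peptidoglycan, and neither absorbance nor sterility excludes them. A second batch made the same way would reproduce such contaminants along with the DNA.

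Would much more plasmid help? It would raise both candidates together, so a stronger response would settle nothing. A transfection reagent might overcome poor uptake, but would change which sensors are engaged and add inflammation of its own. Sensor knockouts would be informative eventually, though expensive while we still have to guess the pathway. DNA recognition remains quite plausible, and removing the DNA while leaving everything else tests it most directly.

We should conclude that the plasmid preparation reproducibly activates myeloid cells and modestly slows growth, with no demonstrated survival benefit and with DNA dependence unproven. Next we should split one batch into DNase-digested and mock-digested portions, confirm complete digestion on a gel, and compare them with identically processed, enzyme-matched vehicle on the same schedule. If digestion abolishes the myeloid changes, we can pursue the DNA sensor, and if they persist, we have probably been studying something that copurifies.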